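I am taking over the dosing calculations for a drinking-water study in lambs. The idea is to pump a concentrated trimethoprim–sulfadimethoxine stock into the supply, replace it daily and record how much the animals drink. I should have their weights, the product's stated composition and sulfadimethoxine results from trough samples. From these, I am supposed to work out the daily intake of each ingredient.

A quick conversion by the labelled ratio could put my trimethoprim figure more than ten times too high. Most of that drug can go undelivered despite uniform-looking stock and satisfactory sulfadimethoxine. I suspect precipitation, though I cannot exclude binding to pipework or biofilm.

If these lambs are weaned, sulfadimethoxine alone is worth proposing, as oral trimethoprim would scarcely enter their blood. While we keep the combination, I will have both drugs measured in several troughs between renewals and calculate each dose as its own concentration times intake per kilogram.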